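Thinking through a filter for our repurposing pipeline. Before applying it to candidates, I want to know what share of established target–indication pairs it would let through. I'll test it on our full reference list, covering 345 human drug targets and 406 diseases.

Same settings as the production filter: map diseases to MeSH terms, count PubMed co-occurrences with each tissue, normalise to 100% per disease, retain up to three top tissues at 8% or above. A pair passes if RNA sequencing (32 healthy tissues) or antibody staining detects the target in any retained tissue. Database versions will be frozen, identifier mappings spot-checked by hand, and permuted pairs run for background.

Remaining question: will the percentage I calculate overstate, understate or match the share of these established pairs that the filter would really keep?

Let's start with what the calculation relies on. A test pass rate tells us the real pass rate when the test uses the same rule and represents the population we care about. Here we have the production settings, frozen databases and the entire reference list, and the question concerns that very list. We are counting the filter's decisions directly.

We might worry that the ingredients suit some biology poorly. Healthy-tissue atlases work best for targets expressed constitutively, and literature co-occurrence works best for diseases with a clear anatomical home. A target induced only in disease, or a drug acting in an organ remote from the symptoms, may fail. Equally, a widely expressed target may pass for no meaningful reason. But each of those pairs gets the same decision in production. These weaknesses affect how useful the filter is without opening any gap between our percentage and what it keeps. The same holds for a residual mapping error shared by both runs.

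We might also worry that established pairs are unusually well studied, with richer literature and better antibodies than new candidates. That could matter if we carried the percentage over to novel repurposing pairs. It cannot bias a statement about these established pairs themselves.

So the percentage will match the share of these pairs that the filter really keeps, for those database versions. We should use all reference pairs as the denominator, treating unmapped diseases and those with no tissue reaching 8% exactly as production does. The permuted pairs then answer the separate question of how much better than chance that retention is.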